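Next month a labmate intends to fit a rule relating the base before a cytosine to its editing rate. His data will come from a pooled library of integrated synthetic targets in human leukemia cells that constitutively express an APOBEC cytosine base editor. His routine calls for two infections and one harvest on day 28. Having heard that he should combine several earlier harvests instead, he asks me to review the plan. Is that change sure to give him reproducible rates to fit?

It works in this system, although no particular correlation is guaranteed. Expect roughly 0.9 between replicates after pooling days 10–17. His routine is the weaker choice because average editing falls and replicates agree less from about three weeks after infection, even with coverage maintained. His rule would inherit those lower, noisier rates.

He should freeze pellets on days 10, 14 and 17, drop guides below 100 reads in any sample, and sum each guide's reads within each infection. After rechecking agreement, he should combine the infections and fit to those counts, leaving day 28 out.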